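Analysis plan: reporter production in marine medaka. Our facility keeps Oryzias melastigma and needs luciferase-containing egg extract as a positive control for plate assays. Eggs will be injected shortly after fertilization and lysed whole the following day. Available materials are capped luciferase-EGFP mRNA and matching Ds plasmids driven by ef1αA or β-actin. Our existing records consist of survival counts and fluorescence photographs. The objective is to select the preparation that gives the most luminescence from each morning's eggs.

Construct and injection site will be selected jointly, with each construct tested in both cytoplasm and yolk. In Japanese medaka, the three are roughly equivalent in cytoplasm, yet ef1αA alone rises markedly in yolk, by about 3.5-fold. Whole-egg extracts capture protein made outside the embryo, so a conventional screen confined to cytoplasm could miss most of the attainable yield.

Our leading candidate is accordingly ef1αA plasmid (10 ng/µL) plus Ac transposase mRNA (100 ng/µL), placed in the yolk at the one-cell stage. Starting conditions will be 2–4 nL per egg and one day at 28°C, with a quarter more eggs to cover modest extra mortality. Support is limited even in Japanese medaka, and neither the dose nor the ranking can be assumed for our species.

Fluorescent eggs will be lysed with yolk retained, and cleared extracts will be corrected for uninjected background. Conditions will be ranked by luminescence per positive egg multiplied by the fraction surviving and the fraction of survivors fluorescing. Fluorescence frequency alone will not determine the choice, because it conceals differences in output.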